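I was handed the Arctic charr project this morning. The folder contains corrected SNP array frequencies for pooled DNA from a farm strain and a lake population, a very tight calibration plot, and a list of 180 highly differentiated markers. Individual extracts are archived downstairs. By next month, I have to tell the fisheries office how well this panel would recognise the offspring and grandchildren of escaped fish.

These frequencies began as signals from many fish mixed together, so a scarce allele could have been scored as missing. That, plus random error, could inflate Fst and flatter my power estimate. A tight calibration plot cannot exclude this, and reserving pools would only reproduce it.

My first job is therefore to get individual genotypes for some pooled fish, ideally outside the calibration set. Keeping the comparison population constant, I will compute Fst from each data type, across the genome and for the panel. Too little is known for me to borrow someone else's inflation figure.

Next I will turn zeros into 0.025 and ones into 0.975, revising that margin once I see which alleles went undetected. Each frequency f in either population then becomes the first Beta(kf, k(1 − f)) draw lying nearer the opposite population. Accepting both directions would just add noise. I will start k at 200 and reduce it until panel Fst declines by at least the excess I measured.

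Only then will I simulate hybrids, labelling the results a conservative approximation. Marker selection bias needs a separate run with populations that never influenced the list.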